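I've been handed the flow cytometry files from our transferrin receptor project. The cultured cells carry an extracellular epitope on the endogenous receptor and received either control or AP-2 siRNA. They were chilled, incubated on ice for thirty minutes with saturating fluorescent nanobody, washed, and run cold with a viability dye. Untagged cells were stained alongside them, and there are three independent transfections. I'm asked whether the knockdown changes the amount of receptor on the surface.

Before I equate brightness with surface receptor, I need to know where the label could have gone. I would worry if this were an animal secreting nanobody continuously. There, bound label rides in with the receptor and can accumulate despite acidity and degradation. Total signal becomes S(1 + kT), with S the surface signal, k the internalization rate constant and T the lifetime of internal fluorescence. Losing AP-2 can then dim a cell whose surface receptor has risen.

These cells, though, met the nanobody only on ice, were washed, and stayed cold. Endocytosis is effectively stopped at that temperature, so no labeled internal pool formed. What I have is S, and the ordinary analysis is right.

I'll gate on live single cells, take each sample's median fluorescence, and subtract the median of the stained untagged cells. Then I'll divide knockdown by control within each transfection and report the three ratios with their spread. I expect the knockdown to be brighter, and I'll read a ratio reliably above one as more surface receptor per cell.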